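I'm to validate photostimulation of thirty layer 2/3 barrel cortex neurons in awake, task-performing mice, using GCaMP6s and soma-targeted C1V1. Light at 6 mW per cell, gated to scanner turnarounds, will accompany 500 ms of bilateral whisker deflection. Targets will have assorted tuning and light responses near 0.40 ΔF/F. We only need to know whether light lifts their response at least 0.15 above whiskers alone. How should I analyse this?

Stimulation light in the images is the obvious worry, but gating keeps it outside acquisition.

I'm more interested in whether one mean can represent assorted cells. When only some members change, the rest water that change down. A plant's combined disease score does this when persistent leaf curling conceals reduced yellowing. My mean would likewise blur a shortfall confined to some targets into a smaller one apparently shared by all.

Could that change my answer? Well-driven, contralateral-preferring cells reach about the sum of their separate responses, so light should add 0.40. Untuned and ipsilateral-preferring cells fall about 0.1 short, so it should add 0.30. Any mixture comfortably clears 0.15. I'll interleave whisker-only and combined trials, average all thirty targets as usual, and compare the difference with our criterion.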